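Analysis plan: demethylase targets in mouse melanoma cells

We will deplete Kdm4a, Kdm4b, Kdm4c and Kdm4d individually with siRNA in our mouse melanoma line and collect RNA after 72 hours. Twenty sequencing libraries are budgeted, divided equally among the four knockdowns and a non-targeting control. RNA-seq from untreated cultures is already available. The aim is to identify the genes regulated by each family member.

Library allocation will depend on baseline expression, because silencing an absent enzyme produces off-target changes that resemble targets. Even widespread regulators with published phenotypes can be missing: human HepG2 cells have NSD1 mRNA at about 1% of TBP or less.

For each target, we will calculate 1,000,000 times its untreated value over the protein-coding total, compare it with Tbp and flag results below about 1. RT-qPCR and western blots of our stock, beside expressing cells, will decide inclusion. Libraries from undetectable targets will fund independent siRNAs against the rest.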